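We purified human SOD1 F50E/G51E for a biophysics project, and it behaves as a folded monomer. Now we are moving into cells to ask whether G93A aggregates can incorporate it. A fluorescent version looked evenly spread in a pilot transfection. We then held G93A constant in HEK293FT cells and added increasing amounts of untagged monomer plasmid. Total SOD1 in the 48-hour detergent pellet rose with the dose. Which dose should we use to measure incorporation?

Choose the dose from a second titration that leaves out G93A. In these cells, overexpressed untagged F50E/G51E can rival the disease mutant A4V for insolubility at 48 hours, so a growing pellet need not involve incorporation at all. Neither preliminary check rules that out. Folding in buffer does not predict behavior during overexpression, and an evenly spread fusion shows only an absence of visible inclusions.

At every dose, run untagged monomer, wild type and A4V in separate wells, with total DNA equalized and your extraction unchanged. Blot both fractions and compute insoluble signal divided by soluble signal. Accept a dose for your pellet assay only if the monomer's value approaches the wild-type value.

There may be no such dose, as reducing expression is not a proven remedy. Other interface substitutions are equally unvalidated and would need both solubility and dimerization checks. If nothing passes, track the monomer specifically, with and without G93A, at 24 and 48 hours. Treat shifts as evidence of influence, and test physical association separately before claiming incorporation.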